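A yeast biologist would naturally assume that a mutant with ordinary levels of an autophagy reporter has no extra self-digestion. Yet an active mutant can look ordinary in rich medium, probably because rapid division dilutes the reporter as it forms.

A neuroscientist might equally take adjacent sister astrocytes for a recent division. Such pairs remain plentiful after proliferation has almost ceased, probably because some stop moving apart. Fast removal hides activity, and slow removal exaggerates it.

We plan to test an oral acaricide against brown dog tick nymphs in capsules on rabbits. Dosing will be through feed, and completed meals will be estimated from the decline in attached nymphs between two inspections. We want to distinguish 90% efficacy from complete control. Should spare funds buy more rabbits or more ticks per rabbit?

Both choices assume that a resident population reveals turnover, although residence time may change with treatment. Fed nymphs vanish from view like the diluted reporter, while dead ones may persist like the stalled pairs. Late attachment could then erase the decline, making 90% look like 100% however large the trial. Subtraction overstates efficacy in this way for larvae on mice, though the error may differ for these more visible nymphs.

Pay for collection first. Unlike a diluted enzyme, a departed tick can be caught. Recover replete nymphs from each rabbit twice daily until feeding ends, calculate the percentage reduction against concurrent controls, and repeat with molted adults. A pilot recording both attachment and recovery should reveal any bias and supply the variance for planning. Then favour more rabbits, because the host is the replicate and a single underdosed one may yield every survivor.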